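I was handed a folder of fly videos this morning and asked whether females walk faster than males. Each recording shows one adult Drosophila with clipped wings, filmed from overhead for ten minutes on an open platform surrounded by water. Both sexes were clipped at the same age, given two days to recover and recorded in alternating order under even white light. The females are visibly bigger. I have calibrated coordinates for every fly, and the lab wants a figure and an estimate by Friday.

I will calculate one mean walking speed per fly and compare the sexes directly, reporting the female mean minus the male mean with a Welch 95% confidence interval.

The size difference made me consider whether the apparatus could be treating the sexes unequally. That happens in shallow covered chambers, where a lid 2 mm above the floor allows walking but alters female locomotion more than male locomotion, probably because females have less headroom. For such chambers I would ask for 3 mm. These flies walked on an open platform, however, so there was no ceiling to crowd either sex. There is no height to pilot and no reason to record again. With one animal per video, there are no identities to untangle either.

I will check the tracks for lost frames, apply the same definition of walking throughout, and average speed over each fly's walking frames. The figure will show every fly as a point. I can report the result as the sex difference among wing-clipped flies in this assay.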